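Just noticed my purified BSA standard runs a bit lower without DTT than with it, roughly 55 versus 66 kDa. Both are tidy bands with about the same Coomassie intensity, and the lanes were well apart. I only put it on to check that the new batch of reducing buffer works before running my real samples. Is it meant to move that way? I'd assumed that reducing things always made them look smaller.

Yes, it's meant to move that way, and the shift shows that your new reducing buffer works. Roughly 55 kDa without DTT and 66 kDa with it is typical for BSA.

BSA is a single chain with 17 internal disulfides. These keep it partly compact even in SDS, so it moves through the gel faster than its mass would predict. DTT breaks them, letting the chain unfold fully and run at its true size of about 66 kDa.

The direction of a shift depends on what the disulfides connect:

1. Bonds between chains hold subunits together, so reduction gives smaller bands. This is the case you had in mind, as when IgG goes from about 150 kDa to 50 and 25 kDa.
2. Bonds within a chain keep it compact, so reduction usually makes it run higher, as yours did.

Go ahead with your real samples. Keep a blank lane or two between reduced and nonreduced ones, since DTT can diffuse sideways, and freeze the new buffer in small aliquots because DTT oxidizes in solution.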